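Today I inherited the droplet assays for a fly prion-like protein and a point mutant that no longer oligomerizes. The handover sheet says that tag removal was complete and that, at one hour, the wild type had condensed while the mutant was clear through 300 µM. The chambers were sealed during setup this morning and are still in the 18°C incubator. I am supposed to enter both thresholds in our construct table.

I will leave the chambers sealed at 18°C and reimage both proteins together tomorrow, at least 12 hours after cleavage. A weak mutant can spend 10–12 hours looking clear before droplets emerge, so entering "above 300 µM" could be wrong. Today's entry will read "no droplets at one hour; threshold undetermined."

Twelve hours is only a guide from one system, so I will recheck at 24 and wait longer if additional wells develop round droplets. Then I will bracket both apparent thresholds at the same final time, noting temperature and buffer.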